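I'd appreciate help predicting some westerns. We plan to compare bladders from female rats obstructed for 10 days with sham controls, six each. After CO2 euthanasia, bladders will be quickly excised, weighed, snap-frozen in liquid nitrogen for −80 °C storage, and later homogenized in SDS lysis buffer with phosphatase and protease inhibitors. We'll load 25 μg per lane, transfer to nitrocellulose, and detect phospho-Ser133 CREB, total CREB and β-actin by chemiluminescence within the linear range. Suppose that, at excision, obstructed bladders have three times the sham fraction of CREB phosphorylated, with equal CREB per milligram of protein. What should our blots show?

Let's start with what goes into each lane. We load 25 μg of protein, and CREB per milligram is equal, so both groups contribute the same amount of CREB. If three times the fraction is phosphorylated, the obstructed lanes receive three times as much phospho-CREB, provided that the difference survives handling.

Could we lose it on the way? Ser133 phosphorylation can change over minutes, and an excised bladder still has active kinases and phosphatases. Any effect of CO2 up to excision is already included in our threefold starting point, so the remaining window is the weighing. To erase the difference, we'd need a large, selective loss in obstructed tissue or a large gain in shams, since equal proportional losses leave the ratio intact. A quick weighing is unlikely to do that. Freezing then stops the enzymes, and homogenizing straight from frozen in SDS with inhibitors keeps them stopped.

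Now let's look at the denominator. An obstructed bladder grows and remodels its cytoskeleton, so β-actin per milligram may shift. If it rose by 30%, for illustration, phospho-CREB over actin would read about 2.3-fold, and total CREB over actin would look slightly reduced. But we are measuring total CREB directly, so actin drops out of the ratio we care about and serves only as a rough loading check.

We should therefore see a phospho-CREB band near 43 kDa that averages about three times stronger in obstructed bladders, with total CREB bands of similar intensity in both groups and β-actin broadly similar or somewhat higher after obstruction. Within the linear range, phospho-CREB divided by total CREB should come out at about 3 when sham is set to 1. Many Ser133 antibodies also detect phospho-ATF1 a little lower on the blot, so we quantify the band that lines up with total CREB.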